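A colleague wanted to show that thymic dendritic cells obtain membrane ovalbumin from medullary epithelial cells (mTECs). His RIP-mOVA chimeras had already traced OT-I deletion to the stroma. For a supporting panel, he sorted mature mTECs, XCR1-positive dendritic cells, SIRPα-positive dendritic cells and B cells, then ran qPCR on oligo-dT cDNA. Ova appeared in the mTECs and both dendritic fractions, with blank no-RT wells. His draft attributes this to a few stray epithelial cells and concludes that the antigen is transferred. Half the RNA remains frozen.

Reverse transcribe the remaining RNA one strand at a time. Use the reverse Ova primer to copy sense RNA and the forward primer to copy antisense RNA. Include enzyme without primer to measure self-priming, and move to tagged primers if that background is substantial. From standard curves, estimate background-subtracted sense (S) and antisense (A) copies, then report S and S/(S+A) for each fraction.

Oligo-dT copies either strand if it is polyadenylated, and blank no-RT wells cannot distinguish them. Broad signal is expected in RIP-mOVA, although RIP-OVAhi, with the same promoter, gives signal only in mature mTECs. Antisense RNA is a plausible explanation, but real dendritic cell expression remains possible. The chimeras do not locate the RNA.

The carryover claim also needs testing. Express Ova and Epcam relative to mature mTECs as 2^(−ΔΔCt). Ova far above Epcam argues against stray epithelium.

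Validate the strand assay using nontransgenic cells and in situ hybridization for sense RNA with cell markers. Keep the transfer conclusion only if dendritic cells lacking sense transcript stimulate OT-I cells without added peptide.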